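When does an experiment really begin? For mice learning to fear a tone by watching others receive shocks, it begins in the home cage. In one standard strain, housing the observers alone from the previous day weakens their later learning, although the sessions are unchanged. The reason is unknown.

For diatoms receiving DNA from bacteria, it begins on the growth plate. These algae yield more colonies per cell if their earlier agar contained some nutrient broth, perhaps because it shifts their metabolism. No common mechanism is implied, but both outcomes depend on conditions that precede the test.

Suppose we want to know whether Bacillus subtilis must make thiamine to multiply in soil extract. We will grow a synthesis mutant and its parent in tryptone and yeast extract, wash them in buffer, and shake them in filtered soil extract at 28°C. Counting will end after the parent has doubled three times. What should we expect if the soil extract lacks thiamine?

| Subject | Earlier condition | Later test |
|---|---|---|
| Mouse | Company or solitude | Fear learning |
| Diatom | Agar with or without broth | DNA transfer |
| Bacillus | Vitamin-rich medium | Growth in soil extract |

The mutant may well look normal. Cofactors survive washing and are reused, so an eightfold surplus could fund all three doublings. We might then wrongly decide that soil provides the vitamin. This probably happens with quinone in Listeria, but for Bacillus it is a suspicion to check.

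With mice and diatoms, we pick the history that improves performance. Here we need one that leaves little cofactor to spare, and even poor growth in broth wouldn't prove that. Titrate thiamine in defined medium until it limits yield without reducing viability. Pre-grow both strains at that level and with plenty, then assay each with and without added thiamine. If reserves were hiding a need, the depleted mutant should stop early unless thiamine is restored.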